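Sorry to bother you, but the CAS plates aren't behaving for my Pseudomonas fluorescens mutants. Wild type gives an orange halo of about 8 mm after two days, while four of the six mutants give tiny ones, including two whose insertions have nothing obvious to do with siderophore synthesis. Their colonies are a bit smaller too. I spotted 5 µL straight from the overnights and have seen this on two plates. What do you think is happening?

My best bet is that at least some of the tiny halos reflect poorer growth. Halo size depends on how many cells are producing and for how long, and your mutants make smaller colonies from unmatched inocula. However, siderophore defects also slow growth on CAS, so these plates can't separate cause from effect.

I'd consider these explanations, in order.

- The mutants may grow slowly or start with fewer viable cells. Wash the overnights, which also removes carried-over siderophore, adjust to OD600 0.5 and spot 5 µL. Measure colony and halo diameters daily for three days.
- The detergent in CAS agar, HDTMA, may inhibit them, especially if they have envelope defects. Spot on the same base medium without the dye mix. If they grow normally with and without added iron there, grow them first and apply a CAS overlay.
- Some may really make less siderophore. That is expected for insertions in synthesis genes, but pyoverdine also depends on regulation, export and amino acid supply, so your two surprises could be real. Check their neighboring genes for possible polar effects.

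The quickest way to settle it is a liquid assay. Grow three cultures of each strain in iron-poor succinate medium at 28 °C for 24 to 48 hours, sampling at comparable densities. Mix cell-free supernatant 1:1 with CAS assay solution, wait a fixed 30 to 60 minutes and read at 630 nm against medium plus reagent. Dilute samples that bleach it completely, and normalize the decrease to OD600. Read pyoverdine near 400 nm in the same supernatants, and include cultures with 50 µM iron as a repressed control.

Normal output per OD points to growth or the plates, while low output in a well-grown culture indicates a real defect. Complement those mutants before blaming the insertion. For an early hint, streak everything on King's B and look under UV tomorrow, remembering that a nonfluorescent mutant can still make a small halo using a second siderophore.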